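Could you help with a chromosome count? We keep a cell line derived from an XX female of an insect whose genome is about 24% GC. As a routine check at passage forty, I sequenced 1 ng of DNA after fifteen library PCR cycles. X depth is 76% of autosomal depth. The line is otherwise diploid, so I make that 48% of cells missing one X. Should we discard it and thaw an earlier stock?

Keep the line for now, because intact XX cells might give that same ratio. Amplification can shortchange a chromosome that is only slightly richer in AT. Normal females of the worm Strongyloides ratti can lack about a third of their expected X coverage, with a GC gap of merely two points. A smaller bias would explain your whole result.

First, compare GC on your X and autosomes, taking even that small a gap seriously.

Second, and most importantly, sequence replicate libraries from normal female insects. Use 1 ng, fifteen cycles, and the same polymerase, instrument and mapping settings. Call their X:autosome ratio b. Reports of this effect are mixed and its cause is not settled, so this also tests whether it applies to your species.

Third, calculate the fraction of cells lacking one X as 2(1 − 0.76/b). A baseline of 0.76 means no detectable loss, whereas a baseline of 1 supports your 48%. Repeat the calculation with each control to see the uncertainty.

Finally, confirm that the corrected ratio agrees across X scaffolds and GC bins, as true whole-chromosome loss should lower them all equally.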